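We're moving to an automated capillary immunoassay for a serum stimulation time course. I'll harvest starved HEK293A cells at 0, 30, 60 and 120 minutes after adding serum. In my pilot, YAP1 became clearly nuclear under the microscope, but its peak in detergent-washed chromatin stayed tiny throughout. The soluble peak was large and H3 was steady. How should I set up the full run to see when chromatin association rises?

Change the harvest first. Nuclear staining with mostly soluble signal suggests that YAP1 escaped during extraction, and no detector can recover that loss. Steady H3 cannot exclude it.

At each time point, rinse and incubate the intact cells in PBS with freshly diluted 1 mM DSP, a reducible crosslinker, for 30 minutes at room temperature. Keep this interval identical, and remember that it limits your time resolution. Quench for 15 minutes in roughly 30 mM Tris pH 8.0.

Rinse, then lyse in detergent buffer supplemented with 6 M guanidine hydrochloride, protease inhibitors and RNase, without reductant. Collect chromatin at 15,000 × g for 10 minutes at 4°C and give it five PBS washes. Reverse the links by sonicating in LDS with DTT and heating at 70°C for 10 minutes. Check your instrument's buffer tolerance, then run equal cell equivalents.

Look for actin depletion, and test nuclease release before calling the signal chromatin-bound. Results vary across labs and come mostly from qualitative westerns, so first try one stimulated sample with and without DSP alongside imaging.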